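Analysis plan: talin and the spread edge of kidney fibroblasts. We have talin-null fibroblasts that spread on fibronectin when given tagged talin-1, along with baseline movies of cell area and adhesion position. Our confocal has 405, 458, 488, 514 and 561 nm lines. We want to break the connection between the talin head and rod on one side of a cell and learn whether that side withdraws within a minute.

We will join the halves of talin with the noncovalent AsLOV2-Zdk2 pair, using the V416L variant. The pair carries talin-scale loads for minutes in darkness and opens under weak blue light, while V416L slows rebinding between pulses. A covalent PhoCl or PhoCl2c insert cannot be trusted to release promptly under tension, even with hundreds of times the intensity.

Splitting after residue 447, we will coexpress head–mCherry–AsLOV2 and Zdk2–YPet–rod. Spreading in the dark must require both chains. Imaging will use 514 and 561 nm, since 488 nm opens the pair. One side of each cell will receive repeated 458 nm pulses, starting near 3 mW/cm² with four scan iterations.

The primary outcome is area divided by baseline area. Release should send the rod inward, leave the head behind and collapse the lit side within tens of seconds, while unlit adhesions persist. Identically lit cells carrying light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E) must not respond. If retraction is weak, we will shorten the pulse interval, staying below exposures that affect those controls.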